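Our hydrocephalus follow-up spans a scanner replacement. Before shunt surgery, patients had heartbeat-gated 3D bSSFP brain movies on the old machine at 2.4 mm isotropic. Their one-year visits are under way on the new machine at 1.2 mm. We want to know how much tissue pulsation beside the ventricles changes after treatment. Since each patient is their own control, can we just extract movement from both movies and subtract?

Subtraction could show an improvement that never happened. Phase-based optical flow can read high once voxels exceed about 1.8 mm, and that describes all your baselines. Pairing cannot cancel an error tied to the visit.

The algorithm fits displacement u to ∇φ·u ≈ Δφ, where φ is local phase derived from image brightness. At the ventricular wall, big voxels blend tissue with fluid whose signal varies, which may masquerade as displacement. Any given error in voxels also counts for twice as many millimetres at baseline. Neither explanation has been verified, and the evidence supplies no conversion between resolutions.

Add a 2.4 mm acquisition to the remaining visits, repeating both resolutions in some patients. Process them with a common padded matrix and the same Gaussian window, starting at σ = 6 mm. If the resolution gap exceeds the repeat variation, do not attribute the original subtraction to surgery. Comparing 2.4 mm with 2.4 mm is a useful secondary analysis, although bias and scanner differences may remain. Interpolating the baselines cannot unmix their voxels. Scan future patients at 1.2 mm throughout.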